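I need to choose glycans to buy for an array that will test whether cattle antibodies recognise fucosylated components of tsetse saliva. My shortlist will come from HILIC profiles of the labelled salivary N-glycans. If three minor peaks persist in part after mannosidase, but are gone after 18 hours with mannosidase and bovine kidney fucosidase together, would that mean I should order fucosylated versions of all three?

Hold the order until you have a separate β-N-acetylglucosaminidase digest and masses for those peaks. Minor tsetse glycans ending in GlcNAc can vanish in that enzyme mixture despite having no fucose, so you could buy the wrong compounds.

Treat one aliquot with glucosaminidase alone and compare it with untreated material. Peaks that go have terminal GlcNAc. They might contain fucose as well, so determine their undigested compositions by mass spectrometry, where fucose adds 146 Da and GlcNAc adds 203 Da. Order fucosylated versions only where the composition includes fucose.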